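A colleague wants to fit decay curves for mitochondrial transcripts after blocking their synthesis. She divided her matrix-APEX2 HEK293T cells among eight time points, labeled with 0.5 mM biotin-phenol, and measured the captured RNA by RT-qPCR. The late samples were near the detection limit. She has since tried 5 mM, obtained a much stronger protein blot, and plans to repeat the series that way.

She is right that 0.5 mM limits recovery, but the repeat should use 5 mM biotin-aniline. Concentrated biotin-phenol captures considerably more RNA from outside the compartment, which a protein blot cannot reveal. Biotin-aniline lifts the signal while staying specific, and alone it barely harms viability. She should load for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds and quench immediately. Her gain is untested, so before fitting curves she should confirm that, against 0.5 mM, mitochondrial RNA recovery rises while its ratio to XIST recovery holds.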